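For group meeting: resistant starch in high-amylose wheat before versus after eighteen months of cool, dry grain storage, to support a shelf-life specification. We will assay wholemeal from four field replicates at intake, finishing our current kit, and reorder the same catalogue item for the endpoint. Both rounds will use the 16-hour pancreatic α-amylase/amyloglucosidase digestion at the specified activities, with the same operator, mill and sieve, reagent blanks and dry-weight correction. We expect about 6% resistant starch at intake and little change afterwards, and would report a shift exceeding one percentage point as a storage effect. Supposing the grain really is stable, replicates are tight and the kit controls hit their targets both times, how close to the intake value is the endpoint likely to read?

If the grain is stable and the assay behaves identically, I expect about 6% again, within a few tenths of a point. But could stable grain read 5% or 7% with every check passing?

The same operator, mill and sieve cover handling and particle size reasonably well. Dry-weight correction covers moisture, and blanks cover reagent glucose. Tight replicates show precision within a round, but all four would share any shift between rounds.

What does change is the kit, probably to a new enzyme lot, and that change coincides exactly with storage time. Resistant starch is whatever survives this particular digestion, so the enzymes help define the result. Matching the specified activities matches performance on test substrates, without guaranteeing equal attack on intact granules. Pancreatic preparations also carry side activities, including proteases, that could alter access to starch embedded in wholemeal protein.

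Could that be large enough? If the wholemeal is roughly 60% starch, moving from 6% to 5% resistant starch only requires digestion to rise from 90% to about 92%. I cannot dismiss that for slowly digested high-amylose granules.

Would the kit controls catch it? They would catch a gross failure, but they have different structures and matrices, and could stay on target while this wheat shifts. With the first kit used up, there is no direct comparison, and saved enzyme could age anyway.

So I cannot promise agreement within one point. The endpoint may read close to 6%, but a shift past our threshold is credible without any storage effect.

I would seal and freeze dry intake grain from each replicate at −80 °C, where starch changes should be negligible. At eighteen months, I would mill and assay it alongside the stored grain with the new kit, and apply the one-point criterion to that paired difference.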